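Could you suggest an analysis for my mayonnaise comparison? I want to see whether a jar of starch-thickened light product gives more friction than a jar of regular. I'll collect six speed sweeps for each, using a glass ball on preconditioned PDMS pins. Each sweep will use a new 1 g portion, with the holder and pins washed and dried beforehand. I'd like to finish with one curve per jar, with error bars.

The natural first move is to average the six curves, and here that is right. Trouble comes when one portion of a thickened emulsion is swept repeatedly. Friction can then fall each time, in some mayonnaises proportionally more at reduced fat, so pooling sweeps or dropping the first shrinks the product difference.

You replace the portion and clean before every sweep, so all your curves are first sweeps with matching histories. Keep all six, calculate their mean and standard deviation at each speed, and compare the two jars directly.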